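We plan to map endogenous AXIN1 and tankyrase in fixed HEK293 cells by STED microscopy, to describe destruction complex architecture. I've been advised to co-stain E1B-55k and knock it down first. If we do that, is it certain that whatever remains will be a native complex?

No. E1B-55k packs AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies in HEK293, and sharper optics won't change that. Knockdown removes roughly three quarters of the spheres, but tankyrase-containing rods can persist. Surviving doesn't prove a structure native, nor does lying near the nucleus prove it artificial. Labs get differing results, so co-stain your own stock, then compare E1B-55k and control siRNA (40 nM, 72 hours), blotting for depletion. Expect most spheres to go, and call the remaining architecture native only where STED also finds it in a line without E1B-55k.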